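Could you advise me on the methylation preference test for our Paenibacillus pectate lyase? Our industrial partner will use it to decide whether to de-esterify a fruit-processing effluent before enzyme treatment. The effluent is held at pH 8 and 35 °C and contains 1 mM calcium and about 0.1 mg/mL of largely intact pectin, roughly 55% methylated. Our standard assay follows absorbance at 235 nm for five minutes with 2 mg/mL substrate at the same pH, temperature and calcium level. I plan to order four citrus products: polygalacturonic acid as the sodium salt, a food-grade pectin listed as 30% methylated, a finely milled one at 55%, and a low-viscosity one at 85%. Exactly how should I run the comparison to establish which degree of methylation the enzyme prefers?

The four products could differ in more than methylation. Low viscosity suggests shortened chains, milling can also break them, and food-grade pectin often contains added sugar or salts. Dialysis and matching by galacturonic acid would deal with additives, but would not restore chain length. Any of these rates could therefore misrepresent your partner's largely intact pectin.

Matching pH, temperature and total calcium also leaves a problem in the cuvette. At about 198 g/mol per residue, 2 g/L sodium polygalacturonate supplies 2/198, or about 0.010 M, carboxylate against 1 mM calcium. It could bind much of the calcium the enzyme needs, or aggregate, whereas highly methylated pectin binds far less. The high concentration could also saturate the enzyme and hide affinity differences that matter in the effluent.

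Would 0.1 mg/mL give enough signal? It contains about 0.1/198 M, or 0.5 mM, residues. Cleaving 2% gives 0.02 × 0.5 = 0.01 mM product, and an absorbance of 0.01 × 4.6 = 0.046 over 1 cm, using 4.6 per mM per cm. That is measurable. Spontaneous elimination should be slow over five minutes at 35 °C, and ordinary enzyme-free blanks cover it.

I would therefore buy one additive-free, high-molecular-weight pectin, as highly methylated as available. De-esterify portions to about 55%, 30% and below 10% with depolymerase-free pectin methylesterase, ideally the type your partner would use, and keep a mock-treated portion. Remove the esterase, dialyse, and measure methylation and galacturonic acid. Compare blank-corrected initial rates in triplicate at the galacturonic acid equivalent of 0.1 mg/mL pectin, at pH 8, 35 °C and 1 mM calcium.

Take two precautions: confirm comparable chain lengths by size-exclusion chromatography, and bring stocks to pH 8 only just before assay, since standing there can remove esters and cleave chains.

I expect, with moderate confidence, a preference for low or intermediate methylation. Recommend de-esterification only if those samples beat the 55% sample by enough to pay for the step.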